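You might think that if fast flow deposits a thin film, ever slower flow must deposit a thicker one. With diazonium and iodide over graphite, the trend reverses, probably because iodine has time to collect and intercept the film-building radicals. The general point is that liquid left beside a reaction acquires a chemistry of its own.

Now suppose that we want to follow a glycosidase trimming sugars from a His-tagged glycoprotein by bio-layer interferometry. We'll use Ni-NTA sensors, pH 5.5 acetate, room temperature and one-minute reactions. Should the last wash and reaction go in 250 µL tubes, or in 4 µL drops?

We're choosing how far to dilute whatever comes off, and less dilution gives it more chance to react. Our counterpart to iodine is whole glycoprotein, loosened by acid. Lose it into a tube and we'd overestimate trimming. Keep it close and it may reattach, while freed sugars won't. So, unlike the film makers, we want the build-up.

With tagged protease substrates in high salt at this pH, tube leaching essentially disappears in drops, probably through rebinding. For our glycoprotein that's a suspicion. Choose drops, washing first for 60 seconds in a tube, then for 30 in a fresh drop, before switching to a drop of enzyme. Trust the slope only if an enzyme-free drop stays level for the whole minute.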